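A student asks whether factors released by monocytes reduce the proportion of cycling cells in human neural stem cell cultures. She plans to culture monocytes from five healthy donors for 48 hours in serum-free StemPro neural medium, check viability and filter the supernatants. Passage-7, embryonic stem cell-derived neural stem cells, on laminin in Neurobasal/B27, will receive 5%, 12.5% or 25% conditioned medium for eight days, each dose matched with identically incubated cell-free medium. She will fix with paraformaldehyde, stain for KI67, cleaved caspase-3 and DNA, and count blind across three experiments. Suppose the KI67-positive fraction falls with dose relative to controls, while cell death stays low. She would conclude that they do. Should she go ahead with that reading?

Conditioned medium differs from its starting material through what the monocytes add, what they remove, and what changes by itself at 37 °C. We want to know whether anything but the first could plausibly explain the result.

Spontaneous changes, such as growth factor decay, also occur in the identically incubated cell-free medium. Matching each dose likewise accounts for mixing StemPro into Neurobasal/B27, and there is no serum to drive differentiation. Consumption by monocytes is not matched, but even the highest dose leaves 75% of the usual medium, so severe nutrient shortage is unlikely. Monocytes are also not an obvious major sink for EGF or FGF2, if these are included. The viability check limits concern about contents spilling from dying cells, and filtration prevents monocytes from carrying over. Some protein may stick to the filter, but that would tend to weaken the effect.

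Now we turn to the neural cells. The KI67-positive fraction could fall because cycling cells die and wash away before counting. Endpoint caspase staining could miss an early wave of death, but low death under continued exposure makes this a less likely explanation, and major losses should be apparent from the DNA stain. Crowding over eight days could suppress cycling, but it should affect faster-growing controls most and narrow the difference.

The cells might instead become quiescent, senescent or differentiated. KI67 cannot separate those fates, but each is a way of reducing the proportion of cycling cells, which is all she claims. Similarly, culture may activate the monocytes, but their products would still be monocyte-released factors.

She should go ahead with her reading. I am fairly confident that the remaining risks are small, and that a dose-dependent fall against these matched controls, with little death, supports the conclusion that factors released by monocytes reduce the cycling fraction in these cultures.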